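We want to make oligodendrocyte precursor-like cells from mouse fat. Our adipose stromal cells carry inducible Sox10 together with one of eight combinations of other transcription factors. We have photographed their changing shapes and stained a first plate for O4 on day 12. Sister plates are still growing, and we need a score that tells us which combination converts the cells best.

Start from what makes a cell stain. It may have carried the marker originally, gained it from one transgene, or gained it through conversion. A useful score counts only the last group.

In adult rat adipose stromal cells, MBP, MOG, CNPase and O1 are detectable before treatment, which rules them out. O4 starts absent, but Sox10 alone induces it, along with proliferation, in flat, unconverted cells. Therefore:

O4-positive cells = converted O4-positive cells + incompletely converted O4-positive cells.

Every combination contains Sox10, so the second term can inflate every score. Requiring branches may not remove it, because incomplete cocktails can cause some branching.

Myelin-associated glycoprotein (MAG) largely avoids both errors. It is absent from the starting cells, rare with Sox10 alone, and appears unusually early in conversion. The first converted cells still take three to four weeks, so day 12 is too soon.

This evidence comes from one laboratory's rat work, with qualitative staining comparisons. Establish the markers and timing afresh for mouse cells:

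1. Grow vector-only and Sox10-only controls in the screening medium. Reject any marker, including MAG, that either expresses widely.
2. Maintain transgene expression in serum-free medium with EGF, bFGF and PDGF-AA.
3. Fix parallel plates at about four and six weeks in 4% paraformaldehyde for ten minutes, keeping spares for later.
4. Stain MAG and nuclei, permeabilizing if the antibody requires it. Stain unpermeabilized sibling wells for O4 as support.
5. Set the MAG threshold from vector-only wells and image whole wells, since colonies are sparse.
6. Count MAG-positive cells with small somata and branched processes. Rank by 100 × converted cells / intact nuclei, against Sox10 alone.
7. Report colony counts and the Sox10-positive fraction, because selective growth also raises percentages.

Check hits for endogenous Olig2, connexins 29 and 47, ensheathment of multiple axons, and stability after two weeks with transgenes off. Schwann cells also express MAG, so test myelin protein zero and periaxin.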